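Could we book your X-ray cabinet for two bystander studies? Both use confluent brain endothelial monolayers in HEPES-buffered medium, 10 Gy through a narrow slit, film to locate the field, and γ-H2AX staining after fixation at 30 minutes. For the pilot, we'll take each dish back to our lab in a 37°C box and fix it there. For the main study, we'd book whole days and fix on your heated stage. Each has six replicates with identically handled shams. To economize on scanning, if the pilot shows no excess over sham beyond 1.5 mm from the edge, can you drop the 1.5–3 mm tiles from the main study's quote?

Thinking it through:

Dropping the outer tiles is safe only if the pilot measures the same spatial response as the main study. Cells, dose, slit and fixation time match. HEPES and the warm box should limit pH and temperature drift, and film locates the field in both cases. Scatter near the edge should also be similar.

What changes is that the pilot dishes are carried while the response develops, whereas the main dishes stay still. Signalling through gap junctions in a confluent monolayer might be little affected, but bystander signals can also travel through the medium. In undisturbed liquid, a small molecule diffuses roughly one to two millimetres in 30 minutes, and cells that relay the signal could extend its reach. A response between 1.5 and 3 mm is therefore physically plausible on the heated stage.

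Carrying a dish sloshes the medium. Material released by a narrow irradiated strip would be mixed into the whole volume, potentially falling below an effective concentration. The pilot could then show only a short-range, contact-mediated response even though a stationary dish would show a wider one. Identically handled shams account for any γ-H2AX caused by transport, but they cannot reveal a gradient that transport has erased. Six replicates would simply reproduce that loss.

Whether these cells actually respond beyond 1.5 mm is uncertain, but mixing is likely enough that a negative pilot would not settle it. The 1.5 to 3 mm tiles should stay in the main study's quote. Any saving should be decided after scanning that band in the first stationary, stage-fixed replicates and their shams.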